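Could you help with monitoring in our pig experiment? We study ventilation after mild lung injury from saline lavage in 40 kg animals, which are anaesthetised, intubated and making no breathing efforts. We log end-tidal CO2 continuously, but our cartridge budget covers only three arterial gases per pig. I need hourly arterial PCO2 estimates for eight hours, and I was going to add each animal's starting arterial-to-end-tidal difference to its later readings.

That difference can widen as CO2 rises, so your offset could hide the highest values. Nor should you treat it as fixed dead-space dilution. A long pause and slow exhalation can remove it, probably because gas mixes, collapsed units reopen and slow units empty.

Each hour, do the following.

1. Confirm that the pig is stable and passive, and note its ordinary end-tidal value.
2. Set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Keep oxygen unchanged.
3. Hold at end-inspiration for 10 seconds. Longer expiration alone seems insufficient.
4. Read PCO2 at the end of the first exhalation, checking for a plateau and an effort-free flow trace.
5. Restore your settings, and do not average immediate repeats.

In adult humans, expect about 1–2 mm Hg above arterial, with a standard deviation around 3. That evidence is thin and may not transfer to pigs. Spend your cartridges just before holds, then calculate the mean difference ±1.96 standard deviations for both readings, allowing for repeated measurements within animals.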